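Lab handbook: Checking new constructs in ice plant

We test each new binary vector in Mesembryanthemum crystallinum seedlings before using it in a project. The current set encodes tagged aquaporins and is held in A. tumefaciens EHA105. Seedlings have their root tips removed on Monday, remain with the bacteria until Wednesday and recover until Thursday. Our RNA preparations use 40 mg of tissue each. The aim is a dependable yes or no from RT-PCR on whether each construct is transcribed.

The transcript we detect is made by plant cells that have received T-DNA, and those cells are unevenly distributed. With EHA105 they show up mostly in cotyledons, occasionally in hypocotyls and, by GUS staining, not in roots. Wound compounds may stimulate the bacteria while tissue susceptibility sets the location, although that explanation is untested.

1. Sow so that seedlings are three days old on Monday, and remove the tips as usual. Wounding increases the number that express, whereas waiting until they are a week old loses most of the response.
2. Induce the bacteria in acidic AB-MES containing 200 µM acetosyringone, because the yield expected below assumes this treatment.
3. Run a companion plate with intron-GUS under the same promoter, and stain its seedlings whole on Thursday. Bacteria cannot process the intron, so blue tissue identifies the organ to trust. This check matters because the pattern is thinly documented and may change with strain or method.
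4. **Harvest only the cotyledons on Thursday**, blotting and freezing them straight away. This choice matters most. Roots invite a false negative despite being the wounded organ, and whole seedlings are likely to dilute the target.
5. Weigh spare pairs and use n = 40 mg / mass per pair, after checking that the column accepts 40 mg. If a pair weighed 2 mg, you would pool 20 seedlings and expect around 15 to express in their cotyledons. Use the companion plate's rate once it is known, and remember that only a small share of cells may be positive.
6. Include a plant reference to test the cDNA, a no-RT reaction to expose residual DNA and a plasmid reaction to test the primers.
7. If the cDNA yields the reference alone, inspect the companion plate before rejecting the vector. Unstained cotyledons suggest poor delivery, while well-stained ones justify investigating the construct.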